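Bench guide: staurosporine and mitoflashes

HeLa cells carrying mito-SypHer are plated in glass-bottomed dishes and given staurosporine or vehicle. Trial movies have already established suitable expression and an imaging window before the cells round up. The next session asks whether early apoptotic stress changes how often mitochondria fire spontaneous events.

1. Add 4 nM TMRM and image both probes at once, every second or faster. Flashes are pH responses to depolarizations, and stress can suppress the response even as depolarizations multiply.

2. Identify sudden, reversible dimming in TMRM alone, so that flashless events are included.

3. Score each event for simultaneous local SypHer brightening to establish whether pH responded.

4. Tabulate each cell's depolarization rate and percentage with flashes, because flash counts blend the two.

5. Confirm that vehicle cells score about 90% or above, as this relationship has not held in every lab.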